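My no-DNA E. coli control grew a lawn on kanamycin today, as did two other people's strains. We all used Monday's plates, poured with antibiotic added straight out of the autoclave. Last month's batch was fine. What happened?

Monday's plates almost certainly have too little active kanamycin, since three strains failed together. Bin the batch, keeping a couple for testing, and repeat any selections made on it.

There are three likely reasons:

1. The kanamycin was underdosed, left out or swapped for another tube. Check the label and arithmetic: you want 50 µg/mL, or 1 mL of 50 mg/mL stock per litre.
2. The stock was bad or made up wrongly, especially if it is new since last month. Make a fresh, filter-sterilised one.
3. The hot agar reduced its activity. This may have contributed, but kanamycin is fairly heat stable, so I wouldn't trust cooling alone to fix a full lawn.

Repour with fresh stock, adding it once the agar has cooled to about 55°C, and swirl well. Pour a few plates with Monday's stock in cooled agar too. Streak plasmid-free cells and a known resistant strain on both sets and on a Monday plate. If only Monday's plate lets the sensitive cells grow, the pouring was at fault. If both made with the old stock do, discard that stock. If they grow on everything, try new powder and cells from the freezer.

Any leftover transformation recovery mix in the fridge is worth replating, as it usually still gives colonies after a day or two.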